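Someone screening protein pairs with a luciferase reporter would naturally assume that doubling expression doubles background light, and would divide by expression accordingly. But background can rise less than proportionally, so the division penalises abundant proteins and hides real partners. Every normalisation contains a prediction about its divisor, and when that prediction fails, the correction introduces an error of its own.

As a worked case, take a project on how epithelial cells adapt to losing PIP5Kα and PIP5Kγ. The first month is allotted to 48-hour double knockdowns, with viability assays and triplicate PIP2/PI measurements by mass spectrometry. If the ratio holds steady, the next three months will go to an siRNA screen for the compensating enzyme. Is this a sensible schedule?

Three months depend here on the prediction that PI tracks cell input, just as expression was supposed to track background. In fact, this knockdown can lower PI without appreciably harming viability. Equal proportional falls in PI and PIP2 would leave the ratio flat and launch a search for an enzyme that need not exist.

The interaction screen can be recalibrated from non-interacting pairs. Untreated cultures cannot reveal how a treatment alters PI, so the schedule needs a direct test.

Begin by comparing PI over its internal standard in identically seeded knockdown and control cultures, with cell counts. If PI shifts, use an independent input measure and estimate its coefficient of variation. At 25%, detecting a 20% loss takes about 16 × (0.25/0.20)², or 25, replicates per group, so triplicates would leave it undetermined. In that event, give the second month to 30-minute pan-PIP5K inhibitor titrations, again verifying PI. Book the screen only once PIP2 abundance is shown to be maintained.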